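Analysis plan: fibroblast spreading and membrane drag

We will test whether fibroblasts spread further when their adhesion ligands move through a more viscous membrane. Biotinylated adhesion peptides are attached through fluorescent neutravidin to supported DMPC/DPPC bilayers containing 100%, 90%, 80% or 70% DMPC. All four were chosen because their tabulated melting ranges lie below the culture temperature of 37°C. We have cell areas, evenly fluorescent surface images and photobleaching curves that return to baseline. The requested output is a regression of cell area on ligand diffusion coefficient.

Recovery curves arise as unbleached protein enters the spot along any connected fluid path. Small solid islands delay this exchange without preventing it, and they can be invisible optically. Neutravidin binding can apparently create such gel islands a few degrees above the bare lipids' melting range. Our DPPC-rich surfaces could therefore differ in structure as well as viscosity, and the regression would confuse the two. We will classify the surfaces first.

1. Pure DMPC will serve as the fluid reference, and we will add 75% and 65% mixtures. Support, anchor fraction and temperature will be matched, with comparable loading verified by fluorescence.

2. As the top priority, we will collect paired atomic force micrographs at 37°C, about 3 µm wide. Each bilayer will be imaged bare, then again after about an hour with neutravidin in the liquid cell at the loading used for cells.

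3. From brief, uniform circular bleaches, we will compute mobile fraction R = (final − postbleach)/(prebleach − postbleach) and D = 0.224w²/t, with w the radius and t the half-time.

4. Plots against composition will define our fluid plateau. Surfaces with plateau D, R near one and no new features will count as consistent with one phase. A repeatable deficit in D alone will suggest obstacles, while declines in both will indicate fluid that is losing connectivity.

5. To distinguish domains from protein clusters, we will image coated DMPC and test for reversible disappearance on warming.

6. The primary regression will use only surfaces consistent with one phase. Other fully recovering surfaces will be reported separately as connected fluid that may contain gel nanodomains. If too little variation in D remains, we will state that this series cannot isolate viscosity.

Support for the effect is narrow, and the gel assignment rests on topography and mobility, so all cutoffs will come from our own measurements.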